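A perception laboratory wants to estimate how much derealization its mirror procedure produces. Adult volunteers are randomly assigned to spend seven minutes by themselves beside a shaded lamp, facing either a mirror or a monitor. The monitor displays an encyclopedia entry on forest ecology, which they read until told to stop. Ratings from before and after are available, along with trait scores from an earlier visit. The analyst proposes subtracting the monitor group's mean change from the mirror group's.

Each change score is produced by two things: the circumstances everyone shares, such as sitting still and answering twice, and the assigned activity. Call the shared contribution S. At trait level t, let the mirror add M(t) and the control activity add C(t).

The expected changes are then S + M(t) and S + C(t). Subtracting gives

D(t) = M(t) − C(t).

Thus D recovers the mirror's contribution only when C is near zero.

Had the monitor played woodland scenery for passive viewing, that condition would be doubtful. Solitary watching in low light raises derealization at average and high t, so C would be positive, and D could look small despite a substantial M.

Here the monitor presents factual text. Reading keeps people mentally active and appears to add little derealization, giving C(t) ≈ 0 and hence D(t) ≈ M(t). The proposed subtraction is appropriate, and the analyst should proceed.

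Evidence on reading is limited, so report each group's own change across trait levels as well. The approximation does not extend to absorption, which reading can increase.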